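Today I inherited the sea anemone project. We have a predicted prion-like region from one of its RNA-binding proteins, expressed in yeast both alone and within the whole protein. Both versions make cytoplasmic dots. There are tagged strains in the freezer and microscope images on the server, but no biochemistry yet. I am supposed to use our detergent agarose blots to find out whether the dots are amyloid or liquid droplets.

The natural first move is to look for an unheated smear and make sure boiling abolishes it. But I know nothing about this region's stability. A very resistant amyloid could stay out of the gel until boiled, or keep smearing afterward, and I would wrongly reject it.

So I need two lanes per construct, and a smear in either will count. I'll spin gently (1,600 g, 10 minutes), add buffer to 1% SDS and 50 mM DTT, and split for 7 minutes of boiling or room temperature. The gel will be 1.8% agarose with 0.1% SDS, blotted wells and all. I'll add a soluble control and a familiar yeast prion, whose collapse will show that my bath worked.

Droplets should leave just monomer in both lanes, though that would not rule out amyloid in another strain. Two empty lanes would send me back to expression, the spin and the transfer.

The precedent is a single Sup35 ortholog, so I want independent support. I'll test the dots for thioflavin T binding and survival in 10% 1,6-hexanediol for 10 minutes in permeabilized cells.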